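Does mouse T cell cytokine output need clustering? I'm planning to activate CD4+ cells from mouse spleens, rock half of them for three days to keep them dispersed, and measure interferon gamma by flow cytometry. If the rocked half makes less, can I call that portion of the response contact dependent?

First stain CD25 and ICAM-1 in identical rocked and still plates, with equal volume, density and feeding. In activated human CD4+ cells, rocking can lower both despite added IL-2, so weaker cytokine output could partly reflect altered cell state. Labs get differing results, so test your own cells, starting with about three mice. For each mouse and marker, calculate log2(rocked / still) from intensity across all live cells. If both hold steady across your final animals, keep your comparison. If either moves, name agitation and cell state alongside contact as possible contributors.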